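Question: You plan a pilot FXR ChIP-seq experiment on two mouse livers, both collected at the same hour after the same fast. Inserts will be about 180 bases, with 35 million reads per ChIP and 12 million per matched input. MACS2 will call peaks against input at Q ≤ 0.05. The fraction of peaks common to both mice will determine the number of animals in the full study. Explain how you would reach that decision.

Model answer: Feeding and circadian differences are the obvious threat to agreement, but the shared schedule controls for them.

Less obviously, the overlap is calculated from yes-or-no calls, each made against a background estimated from another, more thinly measured sample. Where such an estimate falls short, noise is accepted as a discovery. Because chance discoveries seldom recur in the same place, they make replicates look discordant.

Here MACS2 takes its local rates from each input, whereas without a control it would use the surrounding 10 kb of the ChIP. Supplying input can give severalfold more peaks, many of them weak, probably through underestimated background. This rests on little evidence and may not happen with these libraries. If it does, poor overlap would be blamed on the mice, and too many animals would be ordered.

The input must therefore be tested before the overlap is used, since being matched doesn't make it protective. For each liver, call peaks with and without `-c`, using `--nomodel --extsize 180 -q 0.05` once the insert size is confirmed, and remove blacklisted regions. Repeat at `-q 0.01`, where a steep fall would indicate many borderline calls. For shared and run-specific peaks separately, compare summit with flanking coverage, and motif frequency with matched random regions. Retain the input if it mainly removes artifacts or adds convincing sites. If it mainly adds flat, motif-poor ones, take the no-control lists, discard sites with obvious input pileups, and base the animal numbers on the agreement between those lists.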